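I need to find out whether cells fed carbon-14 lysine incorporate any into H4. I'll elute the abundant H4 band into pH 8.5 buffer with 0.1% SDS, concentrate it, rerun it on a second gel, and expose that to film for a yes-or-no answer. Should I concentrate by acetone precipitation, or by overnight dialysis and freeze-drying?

A solvent that might react with my sample makes me pause, because handling can create new forms that get mistaken for original ones. Acetone in basic histone eluates gives +98 Da satellites, probably through its condensation products, and can lose H1. For an intact-mass profile, I'd use trichloroacetic acid.

To mislead me, though, those changes must alter what I read, and I'm reading only whether H4 is radioactive. Unlabelled acetone can neither supply carbon-14 nor take it out of the protein chain. A few additions of 98 Da to an 11 kDa protein will leave it in the same region of the gel. I don't need H1, and acetone recovers H4 well.

Satellites may well form, but the answer will be the same. I'll take the quicker route: add cold acetone, spin, dry the pellet and dissolve it in loading buffer.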